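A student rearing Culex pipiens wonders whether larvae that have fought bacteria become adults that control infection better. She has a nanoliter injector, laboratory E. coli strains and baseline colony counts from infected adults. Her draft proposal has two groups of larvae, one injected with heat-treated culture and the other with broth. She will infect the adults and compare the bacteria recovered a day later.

**Question 1. What should she change first, and why?**

She should make live E. coli her main treatment. Killed cells can do as little for the adult as a sterile wound, whereas live cells or undegradable beads can lower loads by more than half. Apparently the stimulus has to last through metamorphosis. This idea rests on narrow evidence from Anopheles, so her comparison groups must test it in Culex.

**Question 2. How should she run the experiment?**

She grows tetracycline-sensitive E. coli overnight in LB at 37°C and adjusts it to an OD600 near 5. She injects 69 nL of fresh suspension into the mesothorax of early fourth instars, targeting 34,000 colony-forming units. Because optical density is an unreliable guide, she plates every inoculum and adjusts it. Dose equals colonies × dilution factor × injected volume ÷ plated volume, in matching units.

Other larvae remain untreated or receive sterile LB, culture killed at 95°C for 10 minutes, or 1 µm carboxylate-modified microspheres at 0.2% solids in PBS.

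Five-day-old adults receive a similar dose of tetracycline-resistant E. coli. After 24 hours she homogenizes each one and plates on tetracycline, which suppresses leftover larval bacteria. She reserves unchallenged adults for hemocyte counts and antibiotic-free plating. She completes at least three independent trials with ten or more adults per treatment and sex.

**Question 3. How should she interpret the counts?**

She tests treatment, sex and their interaction, since the sexes may differ in load and hemocyte number. Protection by live cells and beads, without protection by killed cells, supports persistence. If neither protects, she checks delivery before accepting a negative result. If unchallenged adults retain the bacteria or have extra hemocytes, she reports transstadial immune activation, because priming requires immunity to settle first. Better clearance does not establish longer survival or resistance to other infections.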